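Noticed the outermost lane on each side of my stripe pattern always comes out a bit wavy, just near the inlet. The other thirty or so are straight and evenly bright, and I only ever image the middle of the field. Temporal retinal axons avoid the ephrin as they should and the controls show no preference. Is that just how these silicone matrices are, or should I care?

That's normal for silicone matrices, and you needn't care. The outermost channels tend to seal and fill a little less evenly, especially near the inlet, where injecting the protein can flex or briefly lift the silicone. With thirty straight, evenly bright lanes, temporal axons avoiding the ephrin and controls showing no preference, your assay is working as it should.

Keep imaging the middle and placing explants away from the inlet, and note in your protocol that edge lanes are excluded so that everyone scores the same region. If the waviness ever spreads inward or protein bleeds between lanes, wash and fully dry the matrix, lift any dust with adhesive tape and inject more gently. Replace it only if it still won't seal.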